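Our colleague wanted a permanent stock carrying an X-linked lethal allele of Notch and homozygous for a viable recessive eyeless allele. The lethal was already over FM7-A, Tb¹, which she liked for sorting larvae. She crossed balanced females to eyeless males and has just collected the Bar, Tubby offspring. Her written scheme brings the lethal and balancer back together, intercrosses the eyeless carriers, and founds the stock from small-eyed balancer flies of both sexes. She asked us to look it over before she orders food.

The last cross requires a father who cannot survive. FM7-A is an X;4 translocation. Bar and Tubby mark its large piece, Ts(1), while the rDNA and essential X-tip genes sit on an unmarked fourth chromosome, Ts(4). Her carrier males are therefore Ts(1)/Y; Ts(4)/ey. A second ey chromosome would displace Ts(4) and kill them. Their Notch brothers also die, so the stock cannot become fixed for eyeless. Homozygous balancer females can appear, which would misleadingly suggest that she only needs more bottles.

She should revise the scheme as follows.

1. Rebalance the lethal over a fluorescent FM7c, which still permits larval sorting.
2. Introduce eyeless and select homozygotes of both sexes. This also clears Ts(4), which can otherwise persist unseen after outcrossing.
3. Confirm the founders by crossing them to the eyeless stock, since Bar complicates eye scoring.

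If Tubby is indispensable, she can supply the X tip separately with the free duplication Dp(1;f)1187. Wherever FM7-A remains in the scheme, she should write out both pieces and base her food order on pilot counts, because Mendelian proportions may not hold.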